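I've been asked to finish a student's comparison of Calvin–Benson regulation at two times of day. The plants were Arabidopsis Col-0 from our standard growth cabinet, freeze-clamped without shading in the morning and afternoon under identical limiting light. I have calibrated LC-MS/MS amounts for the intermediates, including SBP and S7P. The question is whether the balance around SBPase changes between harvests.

Most people would start by dividing total SBP by total S7P, and here I will too. That calculation misleads in cassava and maize, where much of the SBP signal fails to label in ¹³CO₂ and so appears to lie outside the cycle. These plants are Arabidopsis under ordinary conditions, where that problem has not appeared, so I have no reason to discount the totals. I'll calculate the ratio for each plant and compare harvests with confidence intervals. A shift would suggest an altered enzyme balance, without establishing control of flux.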